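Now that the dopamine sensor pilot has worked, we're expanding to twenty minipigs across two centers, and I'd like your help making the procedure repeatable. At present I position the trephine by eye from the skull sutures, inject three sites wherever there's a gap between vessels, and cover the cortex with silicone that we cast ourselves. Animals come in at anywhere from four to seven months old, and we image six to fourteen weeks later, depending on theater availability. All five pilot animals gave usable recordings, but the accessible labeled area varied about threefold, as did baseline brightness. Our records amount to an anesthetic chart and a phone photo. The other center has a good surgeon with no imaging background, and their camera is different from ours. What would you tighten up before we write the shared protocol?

I'd tighten targeting, delivery and timing first, since these probably explain much of your threefold spread.

Narrow the age at surgery to about a month, and book imaging when you book surgery, say at eight weeks plus or minus one. Position the trephine from each animal's CT or MRI using a guide, or at least use measured coordinates from bregma. Inject on a fixed three-site template, allowing perhaps 0.5 mm of movement to avoid vessels. Run it front to back in the medial half of the opening, clear of the sagittal sinus and its veins, because skull remodeling at this age can bury lateral sites before you image. No safe margin is established, so confirm the direction and size of the shift in your first animals.

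Use one aliquoted virus lot, fix the depth, volume, rate and dwell time from your best pilots, and confirm delivery by meniscus movement. Cast all the silicone at one center, with a specified thickness, cure and sterilization method.

Matching cameras would be simplest. Otherwise, match filters, illumination at the tissue and pixel scale, and take dark frames and images of the same type of fluorescent standard every session. Use fractional fluorescence change as your main outcome, and standardize anesthesia because it affects dopamine signaling.

Add a one-page record of coordinates, delivered volumes and deviations, with scaled vessel photographs and site-to-rim distances at surgery and imaging. Check under the lateral rim before scoring a missing site as failed. Define usable area and exclusions beforehand, and balance experimental groups across centers.

Finally, do the first two animals together, train a named imaging operator there, and review their data before freezing the protocol.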